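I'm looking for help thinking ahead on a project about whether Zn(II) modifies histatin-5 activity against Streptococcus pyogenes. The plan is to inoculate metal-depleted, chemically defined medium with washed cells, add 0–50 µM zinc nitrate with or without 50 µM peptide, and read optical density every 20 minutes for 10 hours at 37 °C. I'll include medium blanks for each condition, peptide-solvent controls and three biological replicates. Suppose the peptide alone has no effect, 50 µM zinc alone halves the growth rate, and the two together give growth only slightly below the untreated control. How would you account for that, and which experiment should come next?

Let's put the three results together. Zinc slows growth, the peptide alone does nothing, and the combination relieves the inhibition. Histatin-5 is histidine-rich and binds zinc, so we have an obvious candidate mechanism. With 50 µM of each and an illustrative dissociation constant of 1 µM, roughly 7 µM zinc would remain unbound, before allowing for ligands in the medium. That could readily give nearly complete rescue.

Could nitrate be responsible? We add at most 100 µM, whereas nonspecific salt effects would need many millimolar, and S. pyogenes does not respire nitrate. It is also equally present with and without peptide, so we can set it aside.

We might also worry that zinc-peptide aggregates add turbidity and mimic growth. They would have to reproduce much of an exponential growth curve, though, and our condition-matched blanks would reveal precipitation on that scale.

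So our best reading is that histatin-5 protects the bacteria by binding zinc and lowering its availability, with no sign of zinc-activated killing under these conditions. Next we should measure cell-associated zinc by ICP-MS in the same four conditions, harvesting early in exponential growth, washing briefly with EDTA and normalising to protein. We should include a peptide variant with its zinc-binding histidines replaced, confirming its weaker binding with a competition assay in this medium. Sequestration predicts that native peptide lowers cellular zinc while the variant neither lowers it nor rescues growth. Rescue with unchanged cellular zinc would instead point us towards an effect on bacterial tolerance.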